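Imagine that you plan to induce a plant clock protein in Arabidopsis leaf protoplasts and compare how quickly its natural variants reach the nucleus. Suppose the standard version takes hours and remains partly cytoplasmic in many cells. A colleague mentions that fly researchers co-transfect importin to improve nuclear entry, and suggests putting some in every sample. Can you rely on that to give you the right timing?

Most of us would add the plasmid everywhere and get on with the variants. But then we would never learn what it had changed. Omitting it untested is no better, since we might credit the clock with a lag that depends on the culture.

Without added importin α1, fly PER and TIM enter late and incompletely in one S2 subline. With it, they enter earlier and become nuclear in most cells. In those cells, the remedy works. Yet another subline hardly needs help, and extra importin α1 leaves the period of flies untouched. For a plant protein in protoplasts, it is an idea worth trying, with no assurance of success.

So take the importin relevant to your protein, and express the whole of it constitutively. Pair your inducible standard version with either that plasmid or just as much empty vector. At two, four and eight hours, count at least 100 cells per condition blind, as nuclear, uniform or cytoplasmic. If you see no change, set the importin aside. If entry is earlier or fuller, say that it responds to importin dose and take every variant through both conditions.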